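What else could have raised your number? A behavioural scientist who counts choices of the poorer option as curiosity has to ask this. When the good and bad options are exchanged, mere attachment to the previous winner produces those choices, and the most habit-bound volunteers appear the most curious.

So does a biochemist whose enzyme digests a heavily methylated pectin quickly. That product may also have shorter chains, which tend to accompany faster digestion, though causation is unproven. Treating all samples alike protects neither scientist, because the extra influence comes with the samples.

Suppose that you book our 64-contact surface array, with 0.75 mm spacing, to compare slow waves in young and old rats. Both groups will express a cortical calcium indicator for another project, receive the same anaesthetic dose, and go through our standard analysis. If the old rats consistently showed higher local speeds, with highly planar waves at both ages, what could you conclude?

Your groups could also bring a second difference into the calculation. Where the others had habit and chain length, you may have irregularities smaller than the contact spacing. In anaesthetised mice, undersampling such waves inflates speed, probably through cancellation of local timing gradients, and can put the slower condition first. We don't know that ageing rats are affected, but more fragmented waves could pass for faster ones. The high planarity cannot decide, because undersampling inflates it as well.

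From the array alone, report a higher apparent speed at 0.75 mm, and name unresolved complexity as an alternative explanation. To go further, image both ages at about 0.05 mm under that same dose. Reduce the resolution gradually to 0.75 mm, repeating detection and tracking speed and planarity. Claim faster propagation only if the old rats keep their lead toward the finest spacing, and report any crossover.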